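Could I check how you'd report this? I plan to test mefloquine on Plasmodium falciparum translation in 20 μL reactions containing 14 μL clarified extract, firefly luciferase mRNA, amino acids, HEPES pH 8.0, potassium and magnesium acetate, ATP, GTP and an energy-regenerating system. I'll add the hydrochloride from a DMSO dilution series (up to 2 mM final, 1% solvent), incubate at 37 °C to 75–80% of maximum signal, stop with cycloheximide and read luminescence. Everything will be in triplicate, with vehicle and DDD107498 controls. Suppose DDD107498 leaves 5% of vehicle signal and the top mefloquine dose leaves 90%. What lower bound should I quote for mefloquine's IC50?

I'd quote "IC50 greater than the highest concentration confirmed to stay dissolved", which is unlikely to be 2 mM. Mefloquine is a very lipophilic base, and at pH 8.0 enough converts to the poorly soluble free base that I'd expect precipitation, probably somewhere in the tens to hundreds of micromolar. Could the extract hold it in solution? Partly, but protein-bound drug isn't available to ribosomes either. So your top doses may all deliver much the same exposure. DDD107498 shows that the assay detects inhibition, but says nothing about mefloquine's solubility. I'd spin down mock reactions, measure supernatant drug by HPLC, and use that bound, ultrafiltering too if you want the free concentration.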